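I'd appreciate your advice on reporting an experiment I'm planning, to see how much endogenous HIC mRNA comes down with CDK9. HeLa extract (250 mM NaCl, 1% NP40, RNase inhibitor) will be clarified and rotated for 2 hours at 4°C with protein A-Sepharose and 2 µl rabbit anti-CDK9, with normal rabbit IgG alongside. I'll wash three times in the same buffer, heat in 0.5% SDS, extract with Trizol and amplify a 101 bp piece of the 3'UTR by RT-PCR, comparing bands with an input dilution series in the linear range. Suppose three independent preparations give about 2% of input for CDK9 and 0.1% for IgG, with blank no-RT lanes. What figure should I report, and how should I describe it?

Your band reports how many amplifiable copies of that 101 bp sequence survive the washes, whatever held them on the beads. Genomic DNA could give the same product from a 3'UTR amplicon, but the blank no-RT lanes exclude a meaningful contribution.

The more serious alternative is RNA sticking to Sepharose, protein A or antibody, since PCR readily detects such carryover. If HIC RNA had no association with CDK9 complexes, you would expect the two precipitates to look alike, at around 0.1% of input. With comparable amounts of IgG and identical beads and washes, background would have to be twenty times higher in the CDK9 tube in all three preparations to explain your result. That is unlikely after washing in 250 mM NaCl and 1% NP40. Measured background accounts for only about a twentieth of the signal, and your dilution series guards against distortion from PCR saturation.

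The figure could also be overread as the fraction bound in living cells. Incomplete CDK9 capture and dissociation during washing lower recovery, while complexes can also form or exchange in the extract. These affect the wording, but leave your measurement of how much comes down intact.

I would report it as follows: "Approximately 2% of input HIC mRNA, detected by semi-quantitative RT-PCR of its 3'UTR, co-immunoprecipitated with CDK9 from HeLa extract, compared with 0.1% for normal rabbit IgG, an enrichment of about 20-fold (three independent preparations; no product without reverse transcriptase)." Subtracting background gives 1.9%, but that difference is finer than band comparison can resolve, so give both measured values. Describe this as specific association with CDK9-containing complexes in extract, without claiming direct binding or cellular occupancy.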